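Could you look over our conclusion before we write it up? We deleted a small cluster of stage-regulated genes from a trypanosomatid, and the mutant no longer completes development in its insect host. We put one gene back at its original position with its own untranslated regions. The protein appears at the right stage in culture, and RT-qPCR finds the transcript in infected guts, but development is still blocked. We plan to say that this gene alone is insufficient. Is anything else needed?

You need to see the protein in cells taken from the insect. Trypanosomatids regulate expression largely after transcription, and that control may depend on both surroundings and genomic context. Even a construct like yours can behave normally in culture and make RNA in the gut while yielding no detectable protein there.

1. Make a line carrying the whole cluster in its original order and spacing, ideally at the same copy number as your add-back. Reassembling it from separate constructs may fail to rescue.
2. Infect insects in parallel with this line, wild type, the deletion and your add-back.
3. Dissect the relevant gut region when wild type normally makes the protein. If expression starts before the lines diverge developmentally, sample then too.
4. Perform immunofluorescence on the gut cells and on cultured add-back cells, using identical settings. Incubation in sugar medium or gut homogenate cannot replace infection, because it can miss the loss.
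5. Set background from gut-derived deletion cells. Assign stages by morphology alone, then compare intensity and the fraction of positive cells within each stage.
6. Accept the construct only if gut cells show protein at the expected stage and location, at levels comparable to the rescuing whole-cluster line.

If it passes and the whole cluster rescues, your conclusion holds in this background. If protein is missing from stages that stain in controls, suspect the construct. If your line never reaches the expressing stage, the missing protein could be either the cause or the result of the arrest.

In those last two cases, and until you have stained, write that the construct did not rescue and that sufficiency is unresolved. Another construct design may help, although unregulated episomal expression can create misleading phenotypes. The evidence for this problem is narrow and qualitative, so only your own slides can tell you whether it affects your line.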